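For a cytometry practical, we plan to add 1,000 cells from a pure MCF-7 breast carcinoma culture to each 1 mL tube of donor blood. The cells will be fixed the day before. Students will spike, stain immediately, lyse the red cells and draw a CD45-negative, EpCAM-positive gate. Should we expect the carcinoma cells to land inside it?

Whenever one antigen decides what is rejected, ask whether the wanted cells could have it too, since exclusivity in one setting doesn't guarantee it in another. In patient blood, this gate loses real tumor cells that carry CD45, possibly taken up from leukocyte vesicles. Recovering them takes a lineage cocktail, plus inspection of the lineage-positive, EpCAM-positive events.

That loss requires cells that arrive with CD45 or get the chance to acquire it. An ordinary carcinoma line grown alone starts out negative, and yours will be fixed before meeting any leukocytes, then stained at once. Expect a distinct EpCAM-positive, CD45-negative cluster, somewhat short of 1,000 events because of ordinary handling losses. Have the students draw the conventional gate.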